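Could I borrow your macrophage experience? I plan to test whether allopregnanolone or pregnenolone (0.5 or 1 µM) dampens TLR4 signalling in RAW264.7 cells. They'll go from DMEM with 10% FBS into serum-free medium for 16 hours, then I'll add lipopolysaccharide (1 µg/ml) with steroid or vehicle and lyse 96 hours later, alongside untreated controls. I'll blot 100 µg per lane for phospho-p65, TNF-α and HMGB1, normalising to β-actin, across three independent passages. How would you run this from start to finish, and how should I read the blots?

TLR4 signalling is fast: phospho-p65 peaks within roughly 15 to 60 minutes and TNF-α within hours, before feedback damps both. RAW264.7 cells also tolerate serum withdrawal poorly over several days, and strong LPS stimulation adds nitric oxide stress. Could death be driving your bands, then? After a 24-hour treatment I'd expect a usable culture, but yours totals 112 hours without serum, 96 of them in LPS. I'd expect substantial death and detachment, with LPS-tolerant survivors.

That changes what the blots mean. Dying cells leak HMGB1, and a steroid that merely alters survival could look like a signalling inhibitor. Equal loading and actin can't correct for comparing different surviving populations, and the untreated wells don't share the LPS injury.

So I'd shorten it. Seed for about 70% confluence, starve for 16 hours, then add LPS with each steroid dose or matched vehicle, keeping untreated and steroid-only wells. Harvest parallel plates at about 30 minutes for phospho-p65, 4 to 6 hours for TNF-α and 24 hours for HMGB1. Save the medium and check viability and LDH release. Lyse cold with protease and phosphatase inhibitors, add total p65 to the panel, and load nearer 20 to 30 µg so actin stays linear.

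Compare each steroid with LPS plus vehicle within each of your three passages. Smaller rises in phospho-p65 and TNF-α at matched viability support dampened signalling. Read cellular HMGB1 alongside the medium, since release can lower its band.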